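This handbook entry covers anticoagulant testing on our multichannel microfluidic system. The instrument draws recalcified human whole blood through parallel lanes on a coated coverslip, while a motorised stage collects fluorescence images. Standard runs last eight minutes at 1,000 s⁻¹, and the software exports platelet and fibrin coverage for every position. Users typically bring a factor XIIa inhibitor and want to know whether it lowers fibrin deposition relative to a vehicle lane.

1. Assign collagen plus immobilised tissue factor (TF) as the primary readout. Do not dismiss it as a XIIa-independent control. Plain collagen barely clots during a run, whereas TF yields more fibrin that can still partly require factor XIIa. Inhibition can therefore remove more fibrin there without being off-target.

2. Place two 2 µL spots of fibrillar collagen I (50 µg/mL) per lane. After one hour, rinse, overlay the downstream spot with approximately 500 pM TF, and block. This order keeps TF-generated thrombin from washing over the plain spot.

3. Titrate TF in vehicle and corn trypsin inhibitor (CTI) lanes. More TF shortens onset, and vehicle fibrin should develop mainly during minutes four to eight.

4. Allocate each donor's lanes to vehicle, test inhibitor, CTI (40 µg/mL at the blood draw), inactivated factor VIIa (1 µM), and both reference blockers. These reveal each pathway's contribution.

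5. At the inlet, combine blood 10:1 with buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. Late recalcification limits clotting in the tubing.

6. Capture platelets and fibrin every two minutes, and record time to first fibrin. Threshold above platelet-bound fibrinogen so that aggregates are not scored as fibrin.

7. Export baselines and Δ = vehicle − inhibited coverage per donor and coating, followed by Δ(with TF) − Δ(without TF). Avoid percentages near background, where noise dominates them.

8. Confirm that TF hastens fibrin, inactivated factor VIIa reduces it, and the two blockers together do more than either separately. If CTI is ineffective, change the TF loading before assessing any compound, because the assay has not shown it can detect XIIa inhibition.

9. Repeat these checks on your own chips, since the supporting evidence is limited and not all laboratories agree. Venous shear, soluble TF, higher TF densities and static plasma assays need separate validation.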